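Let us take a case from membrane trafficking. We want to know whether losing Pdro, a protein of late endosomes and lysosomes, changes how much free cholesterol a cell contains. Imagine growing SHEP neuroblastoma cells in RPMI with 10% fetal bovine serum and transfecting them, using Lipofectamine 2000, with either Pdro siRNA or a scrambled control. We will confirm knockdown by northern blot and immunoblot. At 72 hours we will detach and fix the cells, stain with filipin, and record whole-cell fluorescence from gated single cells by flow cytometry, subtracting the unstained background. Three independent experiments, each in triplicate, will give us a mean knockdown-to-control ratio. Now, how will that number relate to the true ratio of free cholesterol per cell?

Filipin staining is well established in fixed, cultured mammalian cells, notably fibroblasts that store cholesterol in their lysosomes. It relies on cholesterol being the dominant sterol with a free 3β-hydroxyl group, and on the dye reaching the membranes that hold it. Your serum-fed SHEP cells meet the first condition, and cholesteryl esters won't contribute appreciably.

Access deserves a thought, because losing Pdro could shift cholesterol into late endosomes. If filipin saw only the surface, redistribution could masquerade as a change in amount. However, filipin itself permeabilises fixed membranes and readily stains endolysosomal cholesterol, and the cytometer collects light from the whole cell. Very densely packed stores may be somewhat under-reported, but with ample dye that should at most modestly compress a difference.

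I also considered whether knockdown might change cell size or autofluorescence. A larger cell with more membrane really does contain more cholesterol, so that belongs in the per-cell quantity you want. Altered lysosomes could add ultraviolet autofluorescence, but subtracting each condition's own unstained background removes it.

Your ratio should therefore be a reasonable estimate of the true ratio of free cholesterol per cell, correct in direction and approximately correct in size. A value of 1.4, for example, would mean roughly 40% more free cholesterol per cell, averaged over the transfected population. Stain equal cell numbers with the same fresh, light-protected filipin solution and use arithmetic mean intensities. The number won't tell you where in the cell that cholesterol lies.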